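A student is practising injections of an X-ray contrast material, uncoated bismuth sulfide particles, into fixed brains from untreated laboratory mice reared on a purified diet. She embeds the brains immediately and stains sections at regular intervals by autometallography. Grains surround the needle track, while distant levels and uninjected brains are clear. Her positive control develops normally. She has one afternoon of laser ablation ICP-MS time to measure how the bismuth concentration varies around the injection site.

**1. Most people would begin by ablating only the levels with grains. When does that shortcut mislead?**

It misleads when tissue may contain metal in a form that the stain cannot develop, such as an organic compound. Ablation registers the element regardless of form. Human brains with a lifetime of unknown exposures can therefore stain negative yet map positive, and they need both tests throughout.

**2. Does that concern apply to these brains?**

It does not. The bismuth entered already fixed tissue as a sulfide, exactly the kind of deposit that autometallography reveals, and there was no metabolism to convert it. For this form the stain is the more sensitive test, so clear levels should give blank bismuth maps.

**3. How should she spend the afternoon?**

She should select levels by their staining and map bismuth-209 on adjacent sections, with her usual blank and an uninjected section for background. Lightly stained margins may fall below the instrument's limit. She can read the grains as bismuth without a cyanide step to remove silver, since they follow the injection and the uninjected brains have none.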